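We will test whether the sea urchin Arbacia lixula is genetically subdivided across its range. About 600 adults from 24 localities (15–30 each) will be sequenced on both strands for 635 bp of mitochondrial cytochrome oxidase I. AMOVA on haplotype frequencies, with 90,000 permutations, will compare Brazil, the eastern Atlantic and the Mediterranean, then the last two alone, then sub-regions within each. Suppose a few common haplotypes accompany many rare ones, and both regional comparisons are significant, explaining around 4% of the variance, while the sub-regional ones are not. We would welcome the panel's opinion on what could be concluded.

Frequency-based AMOVA treats all haplotypes as equally different and tests whether their frequencies vary geographically. Ignoring mutational distances could understate the depth of divergence, but cannot manufacture significant differences. Within regions, the many rare haplotypes are probably only a step or two from common ones, so weighting by distance is unlikely to uncover much hidden structure.

The result would support modest but real mitochondrial subdivision among the regions, including between the eastern Atlantic and Mediterranean, since that contrast holds without Brazil. A value near 4% is credible, because high haplotype diversity limits this statistic. The applicants could conclude that gene flow is restricted between regions, with no subdivision detected within them.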